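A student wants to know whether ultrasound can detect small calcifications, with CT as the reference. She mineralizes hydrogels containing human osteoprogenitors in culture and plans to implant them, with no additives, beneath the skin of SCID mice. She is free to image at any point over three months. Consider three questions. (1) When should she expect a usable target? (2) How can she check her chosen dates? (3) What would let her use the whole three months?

1. Most people would try late imaging first, expecting the deposits to enlarge. Without an osteoinductive factor, however, they can be resorbed after about five weeks, leaving ultrasound nothing to find. She should image in weeks 1 to 3 and harvest by week 3.

2. That window is only thinly supported, so she should follow a few implants by calibrated CT weekly through week 5, and finish the main work before mineral content drops well below baseline.

3. She should add BMP-2 at implantation, which induces bone that can last for months.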